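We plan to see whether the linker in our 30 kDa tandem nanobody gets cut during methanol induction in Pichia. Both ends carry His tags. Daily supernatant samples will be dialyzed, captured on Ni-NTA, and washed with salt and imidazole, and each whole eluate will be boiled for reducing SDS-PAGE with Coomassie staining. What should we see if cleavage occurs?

Losing an untagged half at capture would be the usual worry, but both of your halves have tags.

You are also relying on a gel alone, and gels overlook small compounds that ride on a protein. Pichia nanobodies can keep a yellow pigment through salt and imidazole washes, so a clean lane can give false assurance. For that to mislead you, though, you would have to claim that the sample contains nothing else, or use it where color counts. Your entire eluate goes to measuring chain length, and pigment can't turn one full-length chain into two halves.

Run it as written. If the linker is cut, expect material near 15 kDa, as one band or a close pair, with the 30 kDa band making up a smaller share as cleavage proceeds.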